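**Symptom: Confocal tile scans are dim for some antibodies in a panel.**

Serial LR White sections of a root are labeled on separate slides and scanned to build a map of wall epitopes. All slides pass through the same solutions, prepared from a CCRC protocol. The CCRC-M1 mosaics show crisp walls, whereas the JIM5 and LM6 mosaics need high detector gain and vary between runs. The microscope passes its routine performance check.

**Check first:** Read the buffer recipe. CCRC protocols often contain 500 mM NaCl, in which JIM and LM binding can be unreliable. Because these are rat antibodies and CCRC antibodies are from mouse, the fault mimics a bad anti-rat conjugate. Extra gain cannot restore antibody that has washed away.

**Remedy:** Wash JIM and LM slides in 10 mM potassium phosphate, pH 7.2, containing 100 mM NaCl, and dilute their secondary in it too. Leave CCRC slides at 500 mM.

**Confirmation:** Stain replicate neighboring sections in each buffer, including known positive tissue and no-primary controls, since less salt may increase background. Fix antibody lots, dilutions, times, laser power, pinhole and gain.

- If wall signal returns in low salt, restain the series.
- If the positive tissue is dim in both buffers, examine the secondary and primaries.
- If only the root stays dim in low salt, it has few accessible epitopes, although the polymer may be present.

**Note:** Support comes from one laboratory's observation, and some antibodies may be unaffected.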